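Three days after a gene editor is delivered with polyethylenimine, a dish of human cells can hold a larger share of edited cells than it will a week later. Yet the edit is permanent and harmless. Probably the edited cells took up the most toxic reagent, and their neighbours outgrow them.

My note from this reading: when a treatment lands unevenly and slows its recipients, later measurements increasingly describe those it barely reached.

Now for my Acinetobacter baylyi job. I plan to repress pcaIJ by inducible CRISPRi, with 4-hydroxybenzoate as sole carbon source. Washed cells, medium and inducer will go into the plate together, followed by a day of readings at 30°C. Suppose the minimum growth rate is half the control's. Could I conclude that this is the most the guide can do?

Here too, the cells most affected would multiply least, surrendering the culture to the rest. Deep repression corresponds to a heavy dose of transfection reagent, and shallow repression to the lightly dosed neighbours. With inducer present throughout lag, shallowly repressed cells might supply most of the growth I measure. I could end up discarding a good guide. Gentler delivery has no equivalent for me, since the slowdown is what I want.

So I could claim a defect, but no ceiling. Earlier induction is not necessarily stronger: in Pseudomonas putida on p-coumarate, delaying pcaIJ repression until early exponential growth can nearly halve the minimum rate. The evidence is narrow and the mechanism unproven, so for Acinetobacter this is only a suspicion.

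I'll give the same dose either at inoculation or once ln(OD) climbs linearly, with over three doublings left to dilute existing enzyme. Then I'll compare minimum slopes from short sliding windows, each against an induced non-targeting control at similar density.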